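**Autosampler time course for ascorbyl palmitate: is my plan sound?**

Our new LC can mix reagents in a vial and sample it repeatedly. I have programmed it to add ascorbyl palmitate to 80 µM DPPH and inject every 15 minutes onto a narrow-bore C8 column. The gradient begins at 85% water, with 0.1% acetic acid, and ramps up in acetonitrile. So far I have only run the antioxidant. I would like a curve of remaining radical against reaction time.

As written, your sequence may show no radical at any time point, which would look like an instant reaction. Reversed-phase gradients with that much water convert DPPH into its reduced form, DPPH-H, after injection. They can wipe out as much as 1 mM, and speeding up the run helps little.

Start by dropping the acetic acid, which brings extra peaks and makes the two forms harder to separate. Next, load six vials containing only DPPH in methanol, evenly spaced from 0.5 to 3 mM, and run them with your final gradient and injection volume. For each, take the radical's 517 nm area and divide it by the 330 nm area of DPPH-H, the earlier peak without a 517 nm band.

Plotted against concentration, that quotient should rise and then settle as the instrument's consumption stops dominating. Your reaction must start in the settled region. Verify that the flattening is not just an overloaded detector. I would expect to need around 2.5 mM, but that guidance comes from one C18 setup, so your C8 needs its own test. So does any later change of column, gradient or injected volume.

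If 2.5 mM qualifies, have the autosampler add one part 3 mM antioxidant to five parts 3 mM DPPH. Lower the antioxidant dose if little radical survives. Sample a solvent control on a matching schedule, and compute inhibition at each time as 100 × (control area − sample area)/control area, using 517 nm.

For your kinetic curve, convert the areas to concentrations and keep the late points inside the calibrated range. Do not force the line through zero, because its intercept reveals loss that R² misses. With starting concentration C and fixed loss L, raw areas overstate inhibition by C/(C − L).

Finally, substitute inactive flavone, for which mixing should leave both compound and radical peaks intact. If retention allows, repeat one time point with less water at the start and check that the inhibition agrees.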